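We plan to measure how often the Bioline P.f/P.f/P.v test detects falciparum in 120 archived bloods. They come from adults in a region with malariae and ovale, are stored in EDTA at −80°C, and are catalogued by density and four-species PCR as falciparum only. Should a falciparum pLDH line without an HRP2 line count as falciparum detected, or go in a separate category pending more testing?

Best answer: You would be letting one marker vouch for identity, which inflates a count whenever something else in the sample carries that marker. With this kit, malariae and ovale appear usually to give exactly the pattern you describe. Experience is mixed across labs, but in untyped patients from that region you would record "malaria, species unresolved", assume nothing about falciparum, and check by PCR.

The error needs another species in the tube, though, and your catalogue already establishes by an independent method that these are falciparum alone. What circulates in the donors' region no longer matters.

Take your first option. On each valid cassette, count either falciparum line as a detection, including pLDH by itself, and divide by the number of samples validly tested.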